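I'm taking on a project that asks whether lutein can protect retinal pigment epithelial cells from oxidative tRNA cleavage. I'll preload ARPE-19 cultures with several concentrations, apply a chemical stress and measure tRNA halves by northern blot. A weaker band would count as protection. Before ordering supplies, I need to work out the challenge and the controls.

Lutein only gets a fair test if an antioxidant can block the cleavage I induce. In U2OS cells, N-acetylcysteine (NAC) prevents menadione's halves and does nothing to arsenite's, while peroxide makes few or none. If ARPE-19 cells are similar, arsenite could make a good antioxidant look useless, and peroxide could leave me nothing to measure.

I can't assume they are similar, particularly as the answer already varies with the lab doing the work. So I'll try 2 hours of vehicle, 100 µM menadione, 500 µM arsenite and 1 mM peroxide, each alone and with 5 mM NAC. I'll count live cells and probe for 5′ tRNA-Gly-GCC halves, changing dose and time if survival or signal is poor.

I'll also try menadione with Trolox, as a non-thiol candidate that avoids the peroxide ascorbate would generate. Until a non-thiol antioxidant blocks cleavage, I'll call it only NAC-sensitive.

The lutein series will get menadione if it gives NAC-sensitive halves in viable cells, and otherwise whichever challenge meets that test.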